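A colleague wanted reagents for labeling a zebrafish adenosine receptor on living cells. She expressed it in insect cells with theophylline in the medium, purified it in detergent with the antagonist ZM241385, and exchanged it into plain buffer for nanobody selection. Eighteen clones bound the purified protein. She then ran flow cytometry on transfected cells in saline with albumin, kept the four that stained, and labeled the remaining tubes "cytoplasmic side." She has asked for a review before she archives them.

The detail that stands out is that this receptor met two drugs during its preparation, while the stained cells met neither. A nanobody that reaches into the pocket can touch both receptor and drug, and may bind cells too weakly without the drug. Such clones can emerge even after thorough washout. Leftover ligand or a different receptor conformation in detergent might explain this, but neither is established. Her stain therefore cannot place the other fourteen epitopes, and she should repeat it on all eighteen clones.

1. Prepare separate wells with vehicle, theophylline, ZM241385, an agonist, and at least two more antagonists differing in size and substituents. If space is short, keep vehicle and ZM241385 itself, since one changed functional group can abolish binding.
2. Preincubate cells for 30 minutes at 4°C, starting at 10 µM ligand. Check that occupancy, L/(L + Kd), will stay near 99%, where L is the diluted concentration and Kd is the dissociation constant at the fish receptor. Theophylline is weak and will need much more.
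3. Add an equal volume of nanobody to give 250 nM, and incubate for one hour.
4. Maintain saturating ligand, typically 5 µM for potent compounds, during washes, secondary staining, and acquisition.
5. Gate on surface expression using a separate tag. Start with a cutoff of fivefold over receptor-negative cells given the same ligand, in any condition.
6. Sort hits into ligand-independent, ligand-blocked, and ligand-dependent groups. Relabel the rest "unassigned" and test them on permeabilized cells.
7. Titrate dependent hits with and without their drug. These are candidate allosteric modulators, so test signaling with the drug present and measure radioligand dissociation, which can change even when signaling does not.

Her selection did not enrich for extracellular binding, so she may recover few clones or none. Any she does recover could label drug-occupied receptor, while ligand-independent clones would suit general labeling.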